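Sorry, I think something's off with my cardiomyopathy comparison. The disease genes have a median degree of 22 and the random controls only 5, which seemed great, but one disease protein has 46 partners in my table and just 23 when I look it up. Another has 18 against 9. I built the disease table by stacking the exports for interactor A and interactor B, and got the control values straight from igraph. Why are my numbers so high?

You're almost certainly counting each interaction twice. Both examples are exactly double, which is what happens if the source lists every pair in both directions, as A with B and B with A. Each export then already holds the protein's full set of partners, and stacking them repeats it. Your controls came by a different route, so they probably escaped the doubling.

To confirm, take the protein with 46 rows and count its unique partners, looking in whichever column isn't the protein itself. You should get 23, each appearing twice.

The cleanest fix is to take both groups' degrees from the same igraph object. Make it undirected, run simplify to remove duplicate edges and self-loops, and then call degree for the disease genes and controls alike. Check that your two examples now give 23 and 9. If igraph gave 46 and 18 before simplifying, the controls were doubled too and will also fall. If you need the table, put each pair's identifiers in alphabetical order and drop duplicates. Don't just halve the values, because self-interactions and repeated evidence can make the inflation uneven.

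Assuming the controls were right, expect a median of about 11 against 5. That may still be a real difference, but cardiomyopathy genes are heavily studied, and in a literature-curated network that alone earns them more partners. Draw about 1,000 control sets of the same size, matched on publication count and ideally heart expression, and see where your corrected median falls among theirs. Treat proteins missing from the network the same way in both groups, since counting them as zero in only one would also widen the gap.

If the difference survives matching, or holds in a systematic map such as HuRI or BioPlex, it is less likely to be study bias. Before attributing it to disease, also compare with non-disease sets that have the same mix of GO process terms, since proteins in assemblies like the sarcomere may have many partners anyway. Remember to rerun any p-values or plots made from the stacked table.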